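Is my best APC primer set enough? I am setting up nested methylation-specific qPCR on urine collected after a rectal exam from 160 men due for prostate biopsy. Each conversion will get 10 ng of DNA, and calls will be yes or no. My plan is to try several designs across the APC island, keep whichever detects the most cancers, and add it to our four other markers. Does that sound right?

Keep two APC assays, on different regions and opposite strands, and call the island positive when either amplifies. In low-input urine, even after an exam, such assays often detect different patients, so picking one winner discards cancers that its partner finds. Keep each assay's outer primers under 200 bp apart. The pair raises sensitivity, usually by more than it lowers specificity, but budget for more positives among biopsy-negative men. Pair your other four islands too, count each once, and set the required number out of five against your target specificity.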